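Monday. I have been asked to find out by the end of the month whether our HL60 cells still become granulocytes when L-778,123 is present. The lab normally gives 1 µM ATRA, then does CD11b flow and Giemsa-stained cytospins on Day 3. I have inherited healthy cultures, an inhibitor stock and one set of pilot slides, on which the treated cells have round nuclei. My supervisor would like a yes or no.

What would a real "no" look like? Low CD11b with round nuclei won't do, because I expect that even if the answer is yes. This drug inhibits prenylation, which vesicle transport needs, so CD11b may never reach the surface. It also nearly abolishes lobulation in cells that are still differentiating. A burst assay won't break the tie, since continuous exposure impairs that too. Growth arrest could give me a false yes, because the drug stops proliferation unaided.

The answer therefore has to rest on granulocytic mRNA.

On Day 0, I'll seed six flasks: untreated, drug alone, two with ATRA and vehicle, and two with ATRA and drug.

At 24 hours, I'll wash one flask from each pair into plain fresh medium. A one-day pulse suffices at 5 µM ATRA, but we use 1 µM, so I must check that the washed vehicle flask differentiates. If it doesn't, I'll repeat with ATRA returned to both washed flasks.

On Day 3, I'll record viability and run RT-qPCR for ITGAM, ITGB2 and JAML, adding MYC as a gene that should fall. My reference needs checking first, as differentiating cells lose RNA and turn down ribosomal genes. Target Ct minus reference Ct gives ΔCt, subtracting the untreated ΔCt gives ΔΔCt, and fold change is 2^(−ΔΔCt). That same day I'll measure surface CD11b and burst in all four ATRA flasks, and log nuclear shape separately.

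I'll say yes if the panel climbs far above both controls lacking ATRA and resembles ATRA with vehicle. Markers and burst after washout would confirm that the cells can become functional, however round their nuclei remain. Recovery by itself could just mean a reversible block. I'll say no only if living cells also fail to induce the transcripts.

Nobody has validated a threshold, so I need independent repeats to judge anything intermediate. My report should also say that the transport mechanism is an inference.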